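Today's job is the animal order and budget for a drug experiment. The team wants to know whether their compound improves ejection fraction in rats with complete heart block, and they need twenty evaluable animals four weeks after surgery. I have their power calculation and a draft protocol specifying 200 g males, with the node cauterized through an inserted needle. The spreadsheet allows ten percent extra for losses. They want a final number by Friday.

I should get the operation changed to blunt surface ablation before calculating the order. A needle carrying current tends to weld itself to the myocardium, and removing it can cause a fatal bleed. Losses could approach half or more, with few survivors staying blocked, so ten percent would never cover it.

I'll propose a wire 0.8 mm wide with a smooth, rounded end, placed without penetration on the muscle separating the fat pad from the aorta. It must clear the aorta, which rules out a 2 mm tip, since that usually means lethal vessel injury. The surgeon would coagulate for 5 seconds at 20 W, trying once more if there is no block after a minute.

The order is then twenty divided by the fraction of all operated rats that are alive and blocked at four weeks. Block on the day of surgery would overstate that yield. If I provisionally assume three quarters, I need 27, plus pilot and sham animals.

That assumption is soft, because the evidence is limited and success is uneven between labs. I'll ask for a local pilot with ECGs at one, two and four weeks, then recalculate.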